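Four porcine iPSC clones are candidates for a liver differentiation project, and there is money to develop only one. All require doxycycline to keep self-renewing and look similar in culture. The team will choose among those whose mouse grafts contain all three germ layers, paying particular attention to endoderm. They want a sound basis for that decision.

Grow each graft on doxycycline to nearly 10 mm before withdrawing, allowing about seven weeks within humane limits. Detecting endoderm requires surviving tissue, and transgene-dependent grafts can halve in diameter within a week off the drug. Since volume scales with diameter cubed, only one eighth remains. Early, prolonged withdrawal could therefore eliminate a useful clone.

Measure daily and harvest seven days after stopping, earlier upon halving or reaching 5 mm. Compare donor-derived βIII-tubulin, smooth muscle actin and SOX17 staining. These timings are provisional, so inspect each clone's shrinkage before rejecting it.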